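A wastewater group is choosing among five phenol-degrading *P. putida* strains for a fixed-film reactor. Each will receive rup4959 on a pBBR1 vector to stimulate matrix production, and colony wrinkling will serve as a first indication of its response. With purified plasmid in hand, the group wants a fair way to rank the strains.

Ordinarily one would electroporate and inspect a few colonies, but this confounds the strain's response with the plasmid's condition. Let w be the fraction that wrinkles with a working construct, and d the fraction of resistant clones whose cyclase is inactive. If wrinkling requires the construct, the expected wrinkled fraction is w × (1 − d).

A low score thus reveals w only when d is small. Electroporation reportedly rearranges these rup4959 plasmids, and resistance or colony PCR cannot exclude that. Conjugation showed no such damage, although the evidence is qualitative and from one laboratory. With no value of d available for correction, the remedy is to change the delivery.

Mate each recipient overnight at 30°C on a filter with an *E. coli* donor and a pRK600 helper. Select with nitrofurantoin (100 µg/mL) plus the plasmid's antibiotic, including reference-strain and empty-vector controls. Estimate w from at least 50 streaked exconjugants after 48 hours at 30°C.

Before ranking a smooth strain last, check its plasmid by restriction digestion, cure it, mate again, and score 50 more. Repeated smoothness with an intact plasmid points to the host.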